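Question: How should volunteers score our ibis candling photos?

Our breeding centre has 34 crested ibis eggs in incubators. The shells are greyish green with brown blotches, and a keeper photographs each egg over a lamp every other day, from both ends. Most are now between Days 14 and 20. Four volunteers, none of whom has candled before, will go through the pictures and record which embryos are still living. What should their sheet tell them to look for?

Best answer: Have them judge the edge of the air cell in the blunt-end picture. It stays crisp while the embryo lives and blurs as dead contents break down. Write: "Find the bright air space. A sharp, smooth border means ALIVE. A blurred border or vague cavity means NOT ALIVE. A poor picture is UNREADABLE. Missing vessels do not mean death."

That last sentence matters because poultry guides teach vessels and blood rings. Both can be hard to see in photographs of blotched shells, so volunteers who require vessels risk writing off living embryos.

For close calls, a distinctly edged, evenly dark shadow at the pointed end supports life. Ibis air cells sharpen over Days 7–12, so blur in your earlier pictures is inconclusive. Infertile eggs look blurred too, but never developed a growing shadow around Days 4–6.

The evidence is limited and this cue is untested on its own, so give volunteers age-matched references and test them blind on other eggs of known fate. Have an experienced keeper recandle anything you might discard.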